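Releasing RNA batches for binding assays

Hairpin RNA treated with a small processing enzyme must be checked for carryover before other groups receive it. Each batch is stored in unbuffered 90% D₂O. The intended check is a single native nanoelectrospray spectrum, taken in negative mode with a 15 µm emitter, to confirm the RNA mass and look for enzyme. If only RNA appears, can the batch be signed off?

1. Search for enzyme in positive mode, or in an aliquot exchanged into H₂O. In unbuffered, wide-emitter negative-mode spraying, D₂O suppresses many proteins while sparing hairpin RNA, so a contaminated batch can look clean.

2. Before interpreting missing negative ions, compare H₂O and D₂O aliquots at identical concentration, emitter size and settings. Enzyme signal loss well beyond isotope broadening reveals a solvent effect.

3. Sign off RNA identity from the original spectrum, and decide on carryover from step 1, where that suppression is avoided.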